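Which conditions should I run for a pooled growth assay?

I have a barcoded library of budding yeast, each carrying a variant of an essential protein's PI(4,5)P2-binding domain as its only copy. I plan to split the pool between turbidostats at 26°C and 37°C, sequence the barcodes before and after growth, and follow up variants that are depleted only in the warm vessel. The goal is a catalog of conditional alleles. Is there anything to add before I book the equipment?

Add a vessel at 35°C to the first run, and follow up variants depleted at either warm temperature.

Your design assumes that anything failing at 35°C also fails at 37°C. But heat raises PI(4,5)P2, and extra lipid may compensate for a weakened binding pocket. A variant can therefore stall at 35°C yet grow at 37°C. Its barcode would look unremarkable in both of your vessels, and it would never reach follow-up.

Start all three cultures from one pool containing barcoded wild type, and verify the liquid temperatures. For each variant in each vessel, calculate log2 of its final read ratio to wild type divided by its starting ratio. Divide by the number of wild-type generations. Keep variants scoring near zero at 26°C and clearly below zero at 35°C or 37°C.

Retest those individually at 26, 30, 35, and 37°C, repeat any reversal, and catalog each temperature separately. Reversal is known from only a few related alleles, so your own comparison of the warm vessels will have to tell you how common it is here.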